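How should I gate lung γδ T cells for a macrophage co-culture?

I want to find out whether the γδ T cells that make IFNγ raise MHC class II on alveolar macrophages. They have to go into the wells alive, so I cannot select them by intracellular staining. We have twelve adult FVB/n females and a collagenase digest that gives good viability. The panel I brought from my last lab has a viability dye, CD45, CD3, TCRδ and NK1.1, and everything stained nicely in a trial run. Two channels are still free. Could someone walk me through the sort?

Put CD27 in one of those channels and sort on it, without requiring NK1.1.

Your panel makes sense for C57BL/6J mice, where NK1.1 is higher on CD27⁺, IFNγ-biased γδ cells. In FVB/n the association reverses, and NK1.1 is higher on CD27⁻, IL-17-biased cells, especially Vγ6⁺ cells. Those are the largest γδ subset in lung, so your nicely stained population would probably give the macrophages mostly IL-17-biased partners. Swapping in NKG2D will not help, because it favors CD27⁻ cells in both strains.

1. Work out how many lungs to pool. Expect roughly 5,000 sorted γδ cells from each, of which a minority will be CD27⁺.
2. Gate live, single lymphocytes that are CD45⁺ CD3⁺ TCRδ⁺.
3. Draw the CD27 boundary using a fluorescence-minus-one tube, which contains every stain except CD27.
4. Collect all CD27⁺ cells, whatever their NK1.1 signal. Collect CD27⁻ cells for your IL-17-biased comparison wells.
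5. In a pilot, plot NK1.1 and any other proposed marker against CD27, preferably with C57BL/6J lung alongside. Check that few collected CD27⁺ cells are CD3-bright and PD-1-high, which would suggest Vγ6⁺ carryover.
6. Stimulate spare aliquots of the kept and rejected fractions with PMA, ionomycin and brefeldin A for three hours, then stain for IFNγ and IL-17A.

You may be tempted to take CD27⁺ NK1.1⁺ cells to be safe. That has no demonstrated benefit in FVB/n, wastes scarce cells and may concentrate Vγ6⁺ contaminants. Ly6C is a better candidate for your last channel, on the strength of transcript data, but gate on it only if step 6 shows enough extra purity to justify the loss.

The evidence for the reversal is limited, and neither NK1.1 fraction within the FVB/n CD27⁺ gate is known to secrete more IFNγ. Describe your cells as enriched, and remember that some CD27⁻ cells express Ifng too.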